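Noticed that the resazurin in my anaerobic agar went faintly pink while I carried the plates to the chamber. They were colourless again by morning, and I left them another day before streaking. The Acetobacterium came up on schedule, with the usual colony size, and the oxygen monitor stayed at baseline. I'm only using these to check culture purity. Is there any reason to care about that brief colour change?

No, not for a purity check. The faint pink means that a little oxygen reached the agar in transit and briefly raised its redox potential. The return to colourless shows that the medium was reduced again well before you streaked, and normal growth of the Acetobacterium is good evidence that the plates were fine.

The exposure will have used up a little of the reducing agent, but evidently not enough to matter. Read the plates as usual, with no need to repeat them or change the recipe.

I would only replace plates that were still pink after a day or two in the chamber. If you'd like to save the wait next time, carry them over in a sealed jar with an anaerobic sachet.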